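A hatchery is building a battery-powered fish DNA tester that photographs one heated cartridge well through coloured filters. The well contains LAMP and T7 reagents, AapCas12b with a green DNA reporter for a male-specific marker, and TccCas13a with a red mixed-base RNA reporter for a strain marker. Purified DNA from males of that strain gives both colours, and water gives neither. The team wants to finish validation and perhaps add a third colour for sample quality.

**Question 1. Which experiment matters most now?**

Load the male-marker target alone into the full mixture and watch red. Activated AapCas12b can cut mixed-base RNA, so any male might be assigned to the strain. Better filters cannot remove real cleavage, and water cannot expose it because Cas12b stays inactive. Some laboratories use this pair without trouble, so the cartridge needs its own check.

Also test each activated enzyme against each reporter at the working temperature, beside no-target reactions. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer.

**Question 2. How does the outcome determine the design?**

If no crosstalk appears, keep TccCas13a for the strain. Otherwise, give AapCas12b a poly(T) reporter and detect the strain with HheCas13a and poly(U), which AapCas12b spares. HheCas13a does not always work in one pot, so screen primers and guides and verify its signal before committing.

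TccCas13a and its mixed-base reporter can supply the third colour, but only as an internal control if Cas12b lights it. The male marker must then itself count as evidence of a valid sample, and a completely dark well is invalid. TccCas13a also cuts poly(U) somewhat, and using less poly(U) reduces that leak.

**Question 3. How is the finished cartridge validated?**

Begin at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM DNA reporter and, where included, 1 µM poly(U) and 2 µM mixed-base reporter. Run no target, each target alone and every combination. Subtract the no-target brightness and divide by each colour's highest corrected value.

Abundant male-marker target alone must leave the strain colour at baseline. If stray signal requires activated Cas12b and persists without Cas13a, change the reporter.

Evidence for three channels is thin, so repeat the reporter screen for other temperatures, buffers or Cas12 enzymes. Separately validate crude fin lysates and trace strain DNA amid excess male marker.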